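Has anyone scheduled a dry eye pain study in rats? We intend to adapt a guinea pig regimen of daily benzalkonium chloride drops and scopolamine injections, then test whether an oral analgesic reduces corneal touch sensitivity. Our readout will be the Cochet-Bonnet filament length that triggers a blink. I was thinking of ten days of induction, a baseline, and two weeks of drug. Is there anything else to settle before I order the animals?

Settle the baseline day with a pilot. In young male albino guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine, those who run the model find swollen, sometimes ulcerated, nearly numb corneas at about day 10. With the same dosing, the corneas are hypersensitive by day 21 and stay that way through day 35. Rats may or may not follow that course. If they do, your baseline would capture numbness, and you could discard a good model as failed or permanently denervated.

Here is what I would do.

1. Agree on rat doses, veterinary monitoring and humane endpoints with your vet, because this treatment can injure the cornea severely.
2. Set up a small induced group and a saline group. Keep dosing unchanged through day 35, as far as welfare permits.
3. On days 0, 7, 10, 14, 21, 28 and 35, record slit-lamp findings and have someone masked to group measure filament thresholds.
4. Touch only unulcerated cornea, and write down every absent blink. These records will reveal a numb phase if there is one, but they won't tell you what causes it.
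5. Find when induced rats begin to blink at a longer, softer filament than saline rats, and check that the difference lasts.
6. If it does, use that day for future baselines, provided ulcers have largely healed. It can be earlier than day 21. If hypersensitivity never appears or doesn't hold, revise the model.

In the drug study, randomize at that baseline and keep inducing during treatment. Compare against untreated model rats measured on the same days, since sensitivity may still be changing. Injury can also reduce blinking, so credit the drug only if the corneal surface and nerves have not deteriorated.

Order the pilot animals now, and let their time course set the dates for the main study.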